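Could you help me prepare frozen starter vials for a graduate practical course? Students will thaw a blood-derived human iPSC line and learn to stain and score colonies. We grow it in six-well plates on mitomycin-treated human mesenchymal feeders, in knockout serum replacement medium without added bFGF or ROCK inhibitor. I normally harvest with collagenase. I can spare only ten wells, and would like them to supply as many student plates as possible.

Freeze the line as Accutase single cells and keep bFGF out of the students' medium. The familiar advice to preserve clumps does not hold in every system. On your feeders, single cells can yield more colonies, plausibly because they far outnumber clumps and take up cryoprotectant more evenly.

1. Confirm that the cultures have had several passages on these feeders without added bFGF.
2. Wash with PBS, add 1 ml of Accutase per well, and hold at 37°C until colonies come apart easily. Try about nine minutes, but watch the cells, as that time has not been optimized for freezing.
3. Pipette gently into single cells and add about 4 ml of medium.
4. Strain, count, and centrifuge at about 200 × g for five minutes.
5. Freeze each well in its own vial using your normal DMSO procedure.
6. Thaw onto fresh mesenchymal feeders, spreading a vial over as many as twelve wells. Tell the demonstrators not to add bFGF to sparse plates. Here it reduces recovery, and higher doses do more harm.

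The evidence is slim and does not separate the enzyme's effect from that of aggregate size, so rehearse with two wells first. Freeze one as above and one with collagenase, then thaw each into triplicate wells. At about day 12, count alkaline phosphatase-positive colonies that look undifferentiated. Divide the mean by the fraction of the original well that each received. For example, if each received one twelfth, multiply by twelve. That yield tells you how many student plates a vial can supply.

Check pluripotency markers and karyotype on the recovered cells, since single-cell handling can select abnormal clones and long-term quality after thawing is not established. Finally, make sure the classroom uses the same feeders. This advice may not carry over to feeder-free plates or mouse feeders, and the latter need bFGF to prevent differentiation.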